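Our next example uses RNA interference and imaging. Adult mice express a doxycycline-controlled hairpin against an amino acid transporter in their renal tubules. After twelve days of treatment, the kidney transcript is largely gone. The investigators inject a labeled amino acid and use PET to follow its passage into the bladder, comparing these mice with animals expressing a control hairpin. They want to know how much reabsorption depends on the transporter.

Taken at face value, that scan could make an important transporter look dispensable. A hairpin attacks the message, just as Cre removes the gene, but neither removes protein already in the membrane. Tubular cells persist, and a stable transporter can keep working in them for weeks. On day twelve, the cortex may still have the majority of its supply.

So maintain the knockdown and scan at around five weeks. Keep giving doxycycline throughout, because silencing is reversible. That date is extrapolated from sparse knockout evidence, so test it by examining kidneys at weeks two, four and five.

Prepare membranes from cortex and medulla separately, since faster medullary loss can flatter a whole-kidney blot. Compute one minus the ratio of normalized knockdown signal to control signal, and look for roughly 90% depletion in cortex. Repeat that measurement in the mice you scan.

Finally, put the system under load. Give matched groups isocaloric 18% or 40% casein for the week before imaging, and measure their urinary amino acids too. A kidney with capacity in reserve may reveal its defect only on the richer diet.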